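A clearing assay is meant to tell you how well an enzyme bursts bacteria: you add it to a cloudy suspension and watch. Some weakened variants do almost nothing for an hour and then clear it rapidly, possibly because wall damage has to build up. Stop when the normal enzyme finishes, and you'll call them inactive. A quiet interval, in any system, says little about what follows.

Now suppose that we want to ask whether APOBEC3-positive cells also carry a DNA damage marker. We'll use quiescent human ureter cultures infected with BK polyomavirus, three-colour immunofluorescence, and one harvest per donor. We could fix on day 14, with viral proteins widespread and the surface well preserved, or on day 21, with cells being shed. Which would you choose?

Notice that we get one observation, and that the trigger may be visible well before its consequence. Seeing viral protein is like knowing that the enzyme is in the tube. APOBEC3 is the clearing that we're waiting for, although its delay has a different basis. Take the tidier, earlier tissue, and we'll have hardly any positive cells to examine. We might even decide that APOBEC3 has no place in this infection.

So take day 21. In intact urothelium, APOBEC3 shows up when infected cells are breaking down and being pushed out. A week earlier, large T antigen and VP1 can be extensive with almost none of it. Don't let the shedding put you off, because plenty of infected cells remain. Fix mocks on the same day, find the VP1-positive extrusion sites at several levels, and score your damage marker in their virus-negative neighbours, which make up most of the APOBEC3-positive cells.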